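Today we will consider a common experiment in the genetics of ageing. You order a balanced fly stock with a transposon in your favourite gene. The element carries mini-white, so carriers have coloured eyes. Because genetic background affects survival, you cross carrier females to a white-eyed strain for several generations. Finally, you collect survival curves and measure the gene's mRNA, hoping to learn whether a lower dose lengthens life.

Now, pigment only tells you that some insertion is present. A balancer can hold two together, and your crosses let them recombine apart. The one you ordered may give the fainter colour, so picking strong reds can lose it, while pooling colours leaves a mixture. Both may be homozygous lethal, too.

So compare flies of one age and sex every generation, and give each shade its own line. Let the founders breed, then do junction PCR, pairing a primer in the element with one in the neighbouring gene sequence. Include an internal transposon reaction and a genomic control, and test both parental stocks. An internal band without a junction band means an insertion elsewhere. Continue with junction-positive lines until carriers produce one shade, and confirm them again.

Don't expect the wrong line to look normal. Its target mRNA can be elevated, while a true heterozygote may fall by just a quarter. This warning rests on a single stock, so pale is not always right. Let your own PCR choose.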